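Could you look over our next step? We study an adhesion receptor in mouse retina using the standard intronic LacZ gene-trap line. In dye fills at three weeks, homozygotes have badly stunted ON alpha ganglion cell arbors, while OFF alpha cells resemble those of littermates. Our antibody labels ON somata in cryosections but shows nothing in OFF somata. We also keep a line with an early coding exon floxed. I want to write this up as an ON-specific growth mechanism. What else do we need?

Turn your floxed line into a germline deletion and remeasure the OFF cells before claiming specificity. Splicing around a trap can leave enough receptor to spare one cell type, even while another fails badly.

Check that excision disrupts the reading frame, then cross floxed males to Sox2-Cre females. Backcross deletion carriers for about five generations, selecting against Cre, and intercross them. With normal viability, 40 pups give roughly a 90% chance of at least six nulls and six wild types. Verify protein loss by western blot with a validated antibody.

Fill both cell types in deletion, trap and wild-type mice of matched age and background, keeping heterozygotes separate. OFF defects in the deletion would overturn your claim. Assay the trap for correctly spliced transcript and full-length protein, since phenotypes only imply leakage.

Recheck the staining too, because a section through the soma can miss protein near the dendrites. Image whole OFF cells across development with a tagged allele, or consult single-cell sequencing. For now, write that no OFF defect was detected with this allele.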